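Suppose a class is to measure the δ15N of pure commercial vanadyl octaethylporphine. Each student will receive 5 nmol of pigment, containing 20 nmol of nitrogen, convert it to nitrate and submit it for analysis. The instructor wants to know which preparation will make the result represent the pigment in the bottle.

Measured nitrate has two sources. If a fraction f of the pigment nitrogen P is converted, and the blank supplies B, the total is T = fP + B. Isotope balance then gives the converted pigment's value:

δ = (TδT − BδB)/(T − B).

Here δT and δB belong to the total and the blank. We want f near one, since partial conversion can fractionate isotopes, and B small, since its uncertainty enters the correction.

The customary 6 h UV pretreatment is meant to raise f. For this compound, however, 0.05 M K2S2O8 in 0.5 M NaOH already brings f close to one. Irradiation therefore offers little, while each mL of its solvent adds about 0.13 nmol to B.

For another pigment or a natural extract, f is unknown. UV stays until equal working-load aliquots, digested together with and without pretreatment and corrected by their own blanks, agree in both T − B and δ.

The class should therefore skip irradiation, dry its pigment under high-purity N2 and digest it alongside blanks, starting with 55 min at 120°C.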